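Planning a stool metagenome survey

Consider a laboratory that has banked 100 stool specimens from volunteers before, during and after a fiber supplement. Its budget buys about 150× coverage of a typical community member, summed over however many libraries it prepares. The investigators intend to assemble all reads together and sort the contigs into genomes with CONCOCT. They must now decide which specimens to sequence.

Choose the specimen count to suit the binner. Sequencing everything leaves 1.5× apiece, where chance zeros and pseudocounts warp the logarithmic profiles that CONCOCT clusters. Begin instead with about 15 dissimilar specimens at 10×, and calculate coverage separately for each after co-assembly.

Where transient organisms make every specimen necessary, use a multinomial mixture binner such as MetaGen, which takes raw counts and gains from added samples.

Findings vary, and newer binners may suffer less. Confirm the choice by simulating your total depth across 5, 10, 20, 40 and 80 samples and comparing adjusted Rand indices.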